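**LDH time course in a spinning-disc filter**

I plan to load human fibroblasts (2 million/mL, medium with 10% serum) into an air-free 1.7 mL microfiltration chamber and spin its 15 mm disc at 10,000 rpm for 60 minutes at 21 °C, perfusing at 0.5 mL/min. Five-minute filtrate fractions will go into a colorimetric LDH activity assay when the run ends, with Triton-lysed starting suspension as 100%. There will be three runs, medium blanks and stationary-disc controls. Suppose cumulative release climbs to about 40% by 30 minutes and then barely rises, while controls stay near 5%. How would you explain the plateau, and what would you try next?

I'll start with washout. A 1.7 mL chamber perfused at 0.5 mL/min has a residence time of 3.4 minutes, so about 95% of any burst of LDH should emerge within ten minutes. A rise lasting 30 minutes suggests continuing damage that then slows. If that reading proved wrong despite good controls, I would look for LDH that was released only during spinning but never counted.

Could it have lost activity? To disguise complete lysis as 40%, more than half would have to disappear. LDH in serum-containing medium is generally stable for hours at room temperature, and the earliest fractions wait longest, so storage decay would not selectively erase the late signal. There is also no air interface to promote denaturation. I roughly estimate a few tenths of a watt from the disc, enough to warm the flow by 5 to 10 °C without any cooling, which the enzyme should tolerate.

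Could the filter be holding it back? Neither the stationary control nor the Triton standard tests passage through a membrane coated with debris. Still, LDH is roughly 10 nm across, far smaller than microfiltration pores, and the disc sweeps the surface. A flat curve despite continuing lysis would need almost complete retention, which seems unlikely if flow and pressure stay steady.

My likeliest explanation is that the susceptible cells have broken, accounting for about 35% of total LDH above control, while the remainder withstand this speed, perhaps because they are smaller or mechanically tougher. Next I would recover the chamber contents, count intact cells and assay the supernatant and Triton-lysed pellet separately. I expect little free LDH and roughly 60% of the starting activity still in cells. In another run, I would raise the speed at 30 minutes, since a second wave of release would support a spread of rupture thresholds.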